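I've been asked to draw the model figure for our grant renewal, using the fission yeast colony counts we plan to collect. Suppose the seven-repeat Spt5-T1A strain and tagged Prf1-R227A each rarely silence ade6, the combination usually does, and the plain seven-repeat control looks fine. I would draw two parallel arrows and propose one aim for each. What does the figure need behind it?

Both aims would rest on synergy that depends on missing repeats. Shortening Spt5 is an extra mutation, even with a healthy-looking control, and at the native eighteen repeats this double resembles the singles. Before drawing anything, I need T1A in all eighteen repeats at the endogenous locus. I'll compare doubles at both lengths with wild type, the singles, and tagged wild-type Prf1 on each array, since the tag can imitate R227A. The eighteen-repeat counts will determine my figure, and I won't propose two pathways from the seven-repeat result.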